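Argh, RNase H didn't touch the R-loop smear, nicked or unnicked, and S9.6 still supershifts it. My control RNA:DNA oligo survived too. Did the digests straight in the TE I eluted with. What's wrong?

Your RNase H had no magnesium. It needs Mg²⁺ to cut, and TE supplies none while its EDTA mops up any traces. That explains why the control oligo survived too.

Any remaining sample should be fine to digest again:

- Add 10× RNase H buffer to 1×, typically 50 mM Tris pH 8.3, 75 mM KCl, 3 mM MgCl₂ and 10 mM DTT.
- If the reaction is mostly standard TE, add an extra 1 mM MgCl₂ to cover the EDTA.
- Add fresh enzyme, about 5 units per µg of DNA, and incubate for 30 minutes at 37 °C.
- Run the control oligo and a no-enzyme sample alongside in the same buffer.

The smear should collapse to the usual plasmid bands and the supershift should disappear. Judge the nicked sample by the supershift, since a nicked nontemplate strand can stay folded on itself after the RNA is gone. If the oligo still survives, try a new tube of enzyme. If the oligo is cut but the smear and supershift remain, clear free RNA with RNase T1, repurify and digest again, since leftover transcript can both smear and bind S9.6.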